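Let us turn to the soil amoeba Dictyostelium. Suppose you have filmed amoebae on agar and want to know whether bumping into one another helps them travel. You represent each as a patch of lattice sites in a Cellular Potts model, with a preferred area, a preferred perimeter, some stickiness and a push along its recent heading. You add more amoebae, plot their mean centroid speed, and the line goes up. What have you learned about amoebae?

Notice that our rules include a push, but nothing requiring an amoeba to stay in one piece. Several scattered islands can add up to the preferred area. In a crowd, the push may send those islands through other cells, and you record the passage as fast migration. Forbid the breakup and your line may go down.

So begin by looking. Give every amoeba its own colour and watch the busiest simulation, because neither centroids nor extra replicates will reveal this. Count islands per cell, remembering that periodic edges join, and graph the fraction of broken cells against density.

Now comes the essential step. Run all the densities again, identically, except that connectivity is enforced. This rejects some moves, so make sure a solitary amoeba still behaves realistically, and adjust it if necessary. We have no established map of where the problem occurs, so explore plausible pushes and contact energies yourself. If the speed-up leaves with the islands, call it an artefact. If it stays, take away adhesion, any alignment and the other rules in turn.

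Then ask for more than speed. Use the density actually seen in each field, throw away the settling period, and measure displacements over perhaps 50 Monte Carlo steps to get past pixel jitter. Calculate C(τ) = ⟨e(t)·e(t+τ)⟩, where e is the unit heading. Leave out zero lag, fit φ·exp(−τ/τp), and look at the fit. Do speed and the persistence time τp change as they do on agar? Faster motion with no added persistence should worry you. Compare clusters and neighbour alignment as well, but remember that wrong models also make streams.

If whole cells cannot match your films, return to the microscope for ideas. Pulling pseudopods with adhesive tips can raise both quantities, but the support is qualitative and may not extend to amoebae. Finally, even a successful contact model cannot exclude chemical signalling. That takes an experiment.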